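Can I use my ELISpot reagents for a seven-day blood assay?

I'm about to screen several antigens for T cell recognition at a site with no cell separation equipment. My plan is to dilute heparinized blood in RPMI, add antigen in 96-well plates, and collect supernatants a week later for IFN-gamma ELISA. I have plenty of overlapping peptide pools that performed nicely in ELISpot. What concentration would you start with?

**Best answer:** Order recombinant proteins for this job. Your pools may give almost nothing after a week in whole blood, probably because proteases clear them before the dividing T cells have had enough stimulation. Adding more peptide or topping it up is an untested fix.

Mix 100 µL of 10 µg/mL protein with 100 µL of blood diluted 1:5 in RPMI with glutamine. Pilot that volume, since support comes from larger cultures. Ask for endotoxin below 20 EU/mg, which keeps wells under 0.1 EU/mL. Include medium, mitogen, a known protein antigen and an irrelevant protein made the same way. Harvest after seven days at 37°C in 5% CO₂ and subtract each person's background.

If you can't buy proteins, use your pools in overnight whole blood, accepting that you'll mostly detect circulating effector cells.

Not every lab sees this problem, and the evidence is early. Before screening, try one known antigen both ways, overnight and for a week, in sensitized and unexposed people. Suspect the format if its peptides work only overnight.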